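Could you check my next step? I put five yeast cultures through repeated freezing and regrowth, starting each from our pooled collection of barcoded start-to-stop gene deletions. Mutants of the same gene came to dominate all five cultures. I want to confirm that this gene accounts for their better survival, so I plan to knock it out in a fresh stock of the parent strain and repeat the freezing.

Repeated recovery of a gene is evidence about the particular alleles recovered. When those are early stops, frameshifts or start losses, they need exact rebuilding, because a deletion may behave differently. Your winners came from a collection lacking entire coding sequences, so a fresh knockout is the right test.

Go ahead and remake it. Compare it with the recovered mutant and a marker-matched parent under your original freezing schedule, including unfrozen controls. If it reproduces the recovered mutant's advantage, the deletion is sufficient.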